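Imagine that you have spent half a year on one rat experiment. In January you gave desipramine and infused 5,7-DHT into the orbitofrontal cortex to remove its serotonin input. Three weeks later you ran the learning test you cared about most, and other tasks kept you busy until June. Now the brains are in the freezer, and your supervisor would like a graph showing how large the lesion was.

What will that graph look like? Probably two bars of about equal height. You damaged axons but left most raphe cell bodies alive, and serotonin returns. An orbitofrontal deficit of around four fifths at three weeks can vanish by three months or so. Medial prefrontal cortex gets only part of the way back. So your June brains describe recovery, and you must not throw out a rat because its value looks normal.

To get the graph your supervisor wants, you need another cohort, ideally planned from the start. Give identical infusions, include shams, and collect at three weeks, when your key test began. Compare raw concentrations with shams, checking noradrenaline, dopamine and neighboring cortex too.

How many rats? Divide the standard deviation by the expected difference, square that, multiply by sixteen and add one. That gives 80% power at a two-sided 5% level. Thirty points over eighty works out at four per group, before losses.

Remember that this vouches only for the procedure. And because the time course is poorly mapped, pilot it under your own conditions.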